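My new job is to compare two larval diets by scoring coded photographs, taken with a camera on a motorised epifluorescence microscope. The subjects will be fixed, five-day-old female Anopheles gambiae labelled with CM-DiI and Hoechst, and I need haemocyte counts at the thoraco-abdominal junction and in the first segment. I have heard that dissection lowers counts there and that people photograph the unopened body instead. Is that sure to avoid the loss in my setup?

Yes, it avoids the loss caused by dissection. Opening these females can leave fewer recognisable first-segment haemocytes, most plausibly because torn flight muscle picks up CM-DiI and outshines them. A photograph taken beforehand escapes both muscle damage and any dislodging of cells, and using a camera changes none of that. I might still miss some cells beneath the cuticle, so I will check visibility in both diet groups in case their pigmentation differs. I will photograph both sites dorsal side up in every unopened female and score only those images.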